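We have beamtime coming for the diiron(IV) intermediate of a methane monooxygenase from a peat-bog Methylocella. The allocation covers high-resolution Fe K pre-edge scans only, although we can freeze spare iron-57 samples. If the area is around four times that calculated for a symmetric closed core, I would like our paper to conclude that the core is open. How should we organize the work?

The pre-edge will be your only structural evidence, and a fourfold area is within reach of either topology. An asymmetric closed core carrying terminal hydroxide gets there in calculations without a terminal oxo. That ratio comes from a single high-spin model, which other evidence excludes for methane monooxygenase, and is not established for measured spectra. Even so, area could not have ruled that model out.

Before the run, model that core in your protein alongside symmetric closed and open alternatives, with different bridges and terminal protonation states. Calibrate them all against the same known complexes and allow 10% or more error in area.

Send the spare samples for Mössbauer spectroscopy, and simulate each candidate using its two computed isomer shifts and the observed quadrupole splitting. Check doublet width and position, since a single narrow doublet counts against asymmetric closed cores. Request EXAFS time as well, because open models have longer Fe–Fe distances.

Choose the best joint fit once those data arrive. If you publish sooner, report a strongly noncentrosymmetric iron and leave the topology unassigned.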